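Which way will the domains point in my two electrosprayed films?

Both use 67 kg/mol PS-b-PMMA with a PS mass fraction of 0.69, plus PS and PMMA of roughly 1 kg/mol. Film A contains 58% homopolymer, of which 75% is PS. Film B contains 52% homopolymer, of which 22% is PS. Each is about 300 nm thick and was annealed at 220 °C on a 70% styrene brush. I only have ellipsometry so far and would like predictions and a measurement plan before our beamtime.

Expect horizontal cylinders in A and mostly vertical lamellae in B. Neat-copolymer rules suggest the reverse, since about 70% styrene is neutral for cylinders and lamellae need 55–60%. Those numbers are unreliable with this much short homopolymer.

1. Work out the morphology. Total PS is (1 − h)f + hs, where h is the homopolymer mass fraction, f is the copolymer's PS fraction and s is the additive's PS fraction. A gives 0.72 and B gives 0.45. Lamellae appear below about 0.46–0.60, depending on the additive ratio, so A should be cylindrical and B lamellar.

2. Make sure they can order. Below h ≈ 0.2, cylinders tend to be poorly ordered and random, while 0.5–0.6 is best. Disorder starts around 0.64, ranging from 0.52 for PMMA alone to 0.7 for PS-rich additions. B has less margin.

3. Ask what each orientation keeps off the substrate. This is the deciding step. Short chains probably accumulate there because their ends favor a hard wall. In A, horizontal cylinders put plentiful PS on a brush that likes it, offsetting the exclusion of a little PMMA. In B, horizontal layers would exclude most of the additive, so vertical layers should win.

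4. Test by GISAXS. Bring lower loadings so you can follow the primary peak q*, which may not be the brightest. A should have a dominant in-plane peak near (√3/2)q*, easily misread as 15% swelling. B should have in-plane peaks at integer multiples of q*. A ring means some material is randomly oriented.

5. Image cross sections. The beamstop can conceal horizontal lamellae, and hexagonal dots on top of a PS-rich film can be spheres.

Support for this is limited to one copolymer, brush and thickness, close to yours, and the substrate enrichment is inferred. With longer additives, much thinner films or another brush, measure the orientation afresh.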